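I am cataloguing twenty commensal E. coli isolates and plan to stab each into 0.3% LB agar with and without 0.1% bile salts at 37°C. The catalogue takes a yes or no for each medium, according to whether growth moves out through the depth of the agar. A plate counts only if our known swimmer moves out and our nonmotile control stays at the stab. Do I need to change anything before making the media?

Your recipes suit this job. Bile can soften 0.3% agar and widen halos, which matters when someone reads a larger diameter as greater motility. That comparison calls for checking firmness and, if it differs, trying extra agar in the bile plates.

Your entries record only whether an isolate swims through the gel. A swimmer earns the same yes with a broad halo or a narrow one, and the nonmotile control guards against passive spread in each medium. Pour both at 0.3%, include the two controls, and score movement away from the stab as planned.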